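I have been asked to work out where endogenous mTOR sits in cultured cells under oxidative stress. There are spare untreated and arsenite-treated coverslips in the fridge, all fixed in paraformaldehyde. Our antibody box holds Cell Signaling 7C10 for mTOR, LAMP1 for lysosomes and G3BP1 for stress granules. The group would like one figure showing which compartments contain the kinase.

My first instinct is a triple stain, but mTOR antibodies reveal different pools. 7C10 shows lysosomal mTOR and can leave granules looking empty, so I also need one that detects it in granules, such as Santa Cruz sc-1549-R. Both are rabbit, which means parallel coverslips for each condition: 7C10 with LAMP1, and sc-1549-R with G3BP1. I will measure enrichment in each marker's mask over nearby cytoplasm, without comparing brightness between antibodies. The evidence for this selectivity is qualitative, so I will check that both signals fade after mTOR knockdown.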